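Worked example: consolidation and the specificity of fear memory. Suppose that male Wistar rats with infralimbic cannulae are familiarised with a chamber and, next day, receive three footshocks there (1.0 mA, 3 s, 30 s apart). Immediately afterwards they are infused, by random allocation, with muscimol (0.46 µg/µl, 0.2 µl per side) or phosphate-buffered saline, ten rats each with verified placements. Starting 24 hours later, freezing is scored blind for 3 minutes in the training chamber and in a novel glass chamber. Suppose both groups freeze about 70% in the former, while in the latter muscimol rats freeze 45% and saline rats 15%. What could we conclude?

The infusion follows training, so the groups experienced the shocks in the same drug-free state. The difference appears in the novel chamber: saline rats separate the two settings by 55 percentage points, whereas muscimol rats separate them by only 25.

One possibility is that the extra freezing is unrelated to the learned memory. Muscimol alone would have to cause 30 points of additional immobility a day later, yet this small local dose, about 90 ng per side, acts reversibly over hours. Sensitisation by shock alone cannot explain the gap either, because saline rats received identical shocks and froze only 15%. What remains is an interaction in which brief inactivation turns the shocks into lasting, non-associative fearfulness. The design does not strictly exclude that, but it would have to triple freezing in a chamber where the same shocks otherwise produce little. Broadening of a demonstrably learned fear is the more economical reading. An immediate-shock group given muscimol, receiving the shocks with little context learning, would test the distinction directly.

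A second possibility is that muscimol simply strengthened the memory, with a ceiling hiding the increase in the training chamber. Freezing of 70% leaves some room to rise, and a strengthening large enough to add 30 points elsewhere would probably use some of it. A modest change in strength remains possible, so equal freezing should not be taken as proof of identical memories.

The supported conclusion is that inactivating the infralimbic region just after conditioning makes contextual fear more generalised, without detectably changing its expression in the training chamber. Activity there during the post-training period therefore appears to help keep the memory specific as it consolidates. Discrimination is reduced but not abolished, since muscimol rats still freeze more where they were shocked.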